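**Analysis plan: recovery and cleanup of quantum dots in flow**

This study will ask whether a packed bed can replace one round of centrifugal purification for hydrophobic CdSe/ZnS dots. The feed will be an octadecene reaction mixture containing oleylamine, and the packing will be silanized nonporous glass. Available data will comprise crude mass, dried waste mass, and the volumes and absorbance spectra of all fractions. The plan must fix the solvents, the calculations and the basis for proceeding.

We will load with methanol and confirm retention on a small column before evaluating purification. Methanol leaves the oil phase separate and the dots on the bed. Borrowing ethanol from the centrifuge protocol would assume that precipitated dots stick, yet its agglomerates show no visible adhesion to flat slides, and their behavior in beds is unresolved.

One elution volume will be defined as the volume clearing 99.5% of a dye pulse. After methanol conditioning and loading, each run will receive two elution volumes of methanol, half an elution volume of ethanol, and hexane to collect the fluorescent product.

The dot content of each fraction will be Q = first-exciton absorbance × dilution factor × volume. Recovery will be Q(product)/Q(feed), with losses calculated separately for loading and each wash. Removal will be dried waste mass divided by crude mass.

Both should be near 80%, although that expectation comes from a single formulation and needs checking with ours. If dots escape during loading, we will inspect bead wetting and first try less crude. If the small column retains them, all study runs will use methanol loading.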